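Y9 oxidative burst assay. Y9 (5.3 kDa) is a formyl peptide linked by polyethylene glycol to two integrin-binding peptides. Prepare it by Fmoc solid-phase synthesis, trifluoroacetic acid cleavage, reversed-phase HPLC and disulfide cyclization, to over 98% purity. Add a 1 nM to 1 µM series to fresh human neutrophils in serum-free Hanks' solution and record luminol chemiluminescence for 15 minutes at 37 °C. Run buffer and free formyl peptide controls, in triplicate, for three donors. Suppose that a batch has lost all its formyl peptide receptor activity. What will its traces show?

Luminol reports oxidants made by the neutrophils, largely through NADPH oxidase and myeloperoxidase. An active formyl peptide switches that on within about a minute. With its receptor activity gone, I need to ask whether anything else in the batch could produce light within 15 minutes.

Endotoxin comes to mind, because HPLC purity does not exclude it and it can activate leukocytes. But this material is chemically synthesized and purified by reversed phase, so I expect only traces from water or handling. Endotoxin also mainly primes neutrophils for a later stimulus, usually over tens of minutes, and serum-free Hanks' solution lacks the LPS-binding protein that makes them sensitive to small amounts. Even the top dose of Y9 is only 5.3 µg/mL, so 1 ng/mL of endotoxin would require about 0.02% contamination by mass. That would be a dirty synthetic preparation, and still should not give a rapid burst here.

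Could the two integrin-binding arms trigger the cells? Integrin engagement can support an oxidative burst, but that generally involves spreading on a surface or extensive cross-linking, often with a second stimulus, and develops after a lag. A soluble molecule with two arms is unlikely to do it alone. Residual trifluoroacetate, at roughly micromolar levels, is too dilute to disturb the buffer or the cells.

I therefore expect traces that are essentially the same as buffer from 1 nM to 1 µM, with perhaps a low background drift but no early, dose-dependent peak. The free formyl peptide should still give its sharp burst, peaking within the first few minutes and then declining, with the height varying among the three donors. That contrast would correctly identify the batch as inactive in this assay.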